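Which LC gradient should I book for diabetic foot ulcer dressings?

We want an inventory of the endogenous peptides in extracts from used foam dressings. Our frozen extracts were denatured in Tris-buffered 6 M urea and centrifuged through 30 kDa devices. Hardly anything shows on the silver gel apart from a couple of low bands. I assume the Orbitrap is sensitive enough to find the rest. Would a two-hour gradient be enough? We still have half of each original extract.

Accepted answer: Use some of that spare extract before booking. With only urea in the buffer, many peptides fail to reach the filtrate, and no gradient can bring them back. Expect a better pattern and a longer identification list when RapiGest or trifluoroacetic acid (TFA) is present ahead of centrifugation. Reduced sticking to proteins or the filter is the presumed reason.

Start with a single extract and make three portions containing 280 µg of protein in 100 µL apiece. Keep that loading for later samples, because dressing extracts differ greatly in strength. Dilute each portion with 300 µL of newly prepared 8 M urea in 10 mM Tris, pH 7.4. The final mixtures should contain no additive, 0.05% RapiGest and 0.1% TFA, respectively.

Allow 30 minutes at room temperature. Transfer them to 30 kDa regenerated cellulose devices already rinsed with buffer, and centrifuge for 30 minutes at 10,000 g, the setting for dressing extracts. Pass another 100 µL of the relevant buffer through and merge the two collections.

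Next, load about 22 µL of each on a 10–20% Tricine gel, with 1 µL of original extract alongside. If silver staining reveals more in the additive lanes, your nearly empty gel reflected limited extraction. Pending that result, present it strictly as urea-only recovery.

For the Orbitrap, treat 80 µL with 5 µL of 10% formic acid, desalt on StageTips and inject undigested. Set nonspecific cleavage, a 1% false discovery rate, and methionine oxidation and deamidation as variable modifications. Process the remaining dressings in whichever buffer delivers the most distinct peptides, as counting proteins can mask the benefit.

Reserve instrument time for replicate preparations and injections, including one mixture shared between two filters. Even identical-looking duplicates may have only a little over half their identifications in common. These settings rest on slim evidence, covering roughly 700–6,400 Da, so don't describe your inventory as complete.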